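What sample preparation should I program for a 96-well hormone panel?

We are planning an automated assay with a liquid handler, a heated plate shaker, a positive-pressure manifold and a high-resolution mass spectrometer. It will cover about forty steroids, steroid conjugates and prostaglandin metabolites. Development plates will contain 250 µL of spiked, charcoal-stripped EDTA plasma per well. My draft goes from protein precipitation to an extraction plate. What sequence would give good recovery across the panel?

Use that heated shaker for a 15-minute proteinase K digestion before the precipitant goes in. When spiked, stripped plasma is precipitated and then solid-phase extracted, digestion boosts recovery of these compounds, so your draft would leave some behind. Also resist the common addition of phosphoric acid to disrupt protein binding, because it drives recovery down. These effects occur during preparation, and your choice of detector doesn't alter them.

Program the following sequence in a deep-well plate, sealing it for shaking and spinning.

1. Dispense 10 µL internal standards (50 ng/mL) into the plasma, and mix at 4 °C for 5 minutes.
2. Dispense 5 µL proteinase K (20 mg/mL) and 5 µL calcium chloride (0.25 M). Run the shaker at 37 °C and 2000 rpm for 15 minutes. These are workable starting settings.
3. Dispense 125 µL zinc sulfate (0.1 M) and 250 µL cold methanol. Shake for 10 minutes at 1200 rpm and 4 °C.
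4. Centrifuge the plate for 10 minutes at 3220 × g and 4 °C.
5. Move 375 µL of each supernatant to a well holding 225 µL water. Keep this dilution even if deck space is tight, since it brings methanol to about 25% and excess organic solvent weakens retention of polar analytes.
6. Prepare a 10 mg HLB plate with 500 µL acetonitrile and then 500 µL water per well. Apply the diluted samples.
7. Push through 500 µL water, followed by 500 µL 5% acetonitrile. Switch to a collection plate and elute with 500 µL acetonitrile.
8. Blow down with nitrogen at 45 °C, and reconstitute each well in 100 µL methanol/water (2:3).

Class averages of roughly 75% recovery or higher are a reasonable expectation. MAX plates and MTBE extraction both lose conjugates, which rules them out for your panel. Order HLB plates, keep phosphoric acid off the deck, and insert the digestion between internal-standard addition and precipitation.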